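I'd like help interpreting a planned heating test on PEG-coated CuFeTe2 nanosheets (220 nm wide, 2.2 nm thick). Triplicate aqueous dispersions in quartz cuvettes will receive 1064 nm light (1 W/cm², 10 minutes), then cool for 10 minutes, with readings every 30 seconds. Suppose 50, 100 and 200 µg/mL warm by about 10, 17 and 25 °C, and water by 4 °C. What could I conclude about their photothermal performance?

Let's start by subtracting the water, which leaves about 6, 13 and 21 °C of extra warming. Does that background really cancel? Water absorbs at 1064 nm, and in a dispersion the sheets intercept some light that water would have absorbed. Subtracting the full 4 °C therefore slightly undercredits them, by roughly 1 to 2 °C at the top dose. With matched volumes and beam geometry, that cannot change our reading, and so little solid barely alters the heat capacity.

We might also worry that doubling the concentration doesn't double the rise. But absorbed power levels off as the dispersion becomes more opaque, so we expect this curvature without invoking aggregation or damage.

We can conclude that the sheets give clear, concentration-dependent photothermal heating at 1064 nm, reaching about 21 °C above water at 200 µg/mL under these conditions. To turn that into a conversion efficiency, we also need the absorbance at 1064 nm, incident power, sample heat capacity and a heat-loss time constant fitted from the cooling curve, allowing for heating that may not have plateaued. Claiming photostability would take repeated cycles.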